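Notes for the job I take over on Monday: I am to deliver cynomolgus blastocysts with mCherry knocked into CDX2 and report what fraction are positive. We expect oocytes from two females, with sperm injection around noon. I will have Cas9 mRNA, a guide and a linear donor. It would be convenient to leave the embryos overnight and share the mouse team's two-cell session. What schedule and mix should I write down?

A red blastocyst arises when a Cas9 cut is repaired from the donor and enough descendant cells express the tag. That homology-directed repair works mainly in S and G2, and it shares resected ends with POLQ-dependent end joining. So I have to choose both when to deliver the reagents and whether to suppress the rival pathway.

Sharing the mouse session would cost me positives. Two-cell injection helps in mice, but at cynomolgus CDX2 it yields a much smaller share than zygote injection, and four-cell injection yields the smallest. Removing POLQ RNA with CasRx gains about 25 percentage points, so that goes in.

I'll purify a PCR donor with roughly 800-bp arms. Into 10 µl of RNase-free mix go 1 µg each of donor, Cas9 mRNA and CasRx mRNA, plus 500 ng of sgRNA and 500 ng of each of four POLQ guides. Culture will be in HECM-9 at 37 °C and 5% CO2, with 5% FBS from eight cells, until I score blastocyst fluorescence.

I'm reserving the rig for six that evening, to confirm two pronuclei and inject 1–3 pl per zygote.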